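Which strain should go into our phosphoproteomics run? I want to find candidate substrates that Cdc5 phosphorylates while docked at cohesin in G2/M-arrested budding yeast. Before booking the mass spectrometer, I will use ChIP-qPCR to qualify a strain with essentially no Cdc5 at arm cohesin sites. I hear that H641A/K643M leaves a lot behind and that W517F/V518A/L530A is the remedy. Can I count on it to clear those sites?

Yes. At cohesin sites in that organism and arrest, W517F/V518A/L530A removes nearly all Cdc5. H641A/K643M leaves some 50–70% of the ChIP signal, so substrates that need docking could stay phosphorylated and drop off your list.

Cells cannot grow on the triple mutant alone. One workable arrangement is to express it, tagged, from its own promoter and put endogenous CDC5 under galactose control. Hold cells in 2 µM α-factor for 3 hours, move them to YPD with α-factor for 30 minutes, then release into YPD containing 80 µg/ml benomyl for 2–3 hours. Process wild-type and untagged controls alongside, and blot for soluble Cdc5.

The mutant still gives subtelomeric signal, so don't describe it as absent from chromatin. Its effects also need not be confined to cohesin, and impaired folding remains a possibility even with a normal blot. Scc1-S183A/S194A/S195A/S219A/S220A helps here because it displaces an unmodified kinase. Check that this Scc1 still loads onto chromosomes, submit both mutants, and prioritize phosphosites that fall in both.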